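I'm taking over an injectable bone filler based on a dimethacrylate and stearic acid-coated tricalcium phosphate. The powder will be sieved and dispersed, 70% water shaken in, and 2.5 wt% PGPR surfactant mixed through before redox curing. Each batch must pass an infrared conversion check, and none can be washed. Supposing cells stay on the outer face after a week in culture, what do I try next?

An incomplete cure is what everyone will suggest, but undercured batches will already have been rejected by the infrared check.

What catches my eye is that the droplets are fully made with one stabilizer before a small helping of the other appears. A packed layer of solids probably acts as a barrier, so an emulsion can stay perfectly stable while the later ingredient does almost nothing. In my case the phosphate would be the barrier, and the lost benefit would be the windows that PGPR should produce. Cells would have no way in, and I could waste months on adhesion coatings.

Extra PGPR might open the walls, but it would shrink the pores and remain in the implant. Putting it in with the powder can prevent a stable emulsion, probably through a change in wetting. All this comes from qualitative evidence with hydroxyapatite in acrylate/thiol, with uneven results in other hands, so for my material it is a hypothesis.

I'll test it by holding back a third of the water. Once the first two thirds are incorporated, I'll add the PGPR in an equal mass of reserved monomer, then the remaining water. I'll keep to shaking in 25-second bursts, as a centrifugal mixer might not form the emulsion. Matching batches will get the same dose at the start or the finish. I'll fracture whatever cures, look for windows by electron microscopy, and repeat the cell test on the most open foam, unextracted.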